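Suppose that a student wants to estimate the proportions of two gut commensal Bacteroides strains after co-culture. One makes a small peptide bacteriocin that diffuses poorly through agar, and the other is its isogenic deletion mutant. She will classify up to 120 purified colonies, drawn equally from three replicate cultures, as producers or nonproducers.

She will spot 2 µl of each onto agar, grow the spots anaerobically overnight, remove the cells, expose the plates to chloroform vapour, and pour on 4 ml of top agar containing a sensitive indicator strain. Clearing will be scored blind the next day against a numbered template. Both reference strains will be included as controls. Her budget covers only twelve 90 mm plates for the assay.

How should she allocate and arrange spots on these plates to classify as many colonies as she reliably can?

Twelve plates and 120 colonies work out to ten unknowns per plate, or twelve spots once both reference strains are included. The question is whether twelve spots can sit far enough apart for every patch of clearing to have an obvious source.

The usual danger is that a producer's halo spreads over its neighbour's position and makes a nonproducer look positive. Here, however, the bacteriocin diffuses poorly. That limits halos, but where does it leave the peptide when the cells are removed? Much may still be lying on the surface, where molten top agar could pick it up and carry it across the dish. Clearing might then appear in trails or islands over other colonies' positions. Such errors would inflate the producer fraction, and neither blind scoring nor a larger sample would remove the bias.

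Only a colony tested alone has no neighbour to borrow activity from, so she cannot spend every plate on the first pass. She should begin with six plates, each holding ten well separated unknowns and both references, giving twenty colonies per culture. Before applying the template, she should trace all clearing and note how it lies relative to the pour. These first calls are provisional, and any position in the path of a trail or patch should be retested on its own using one of the six reserved plates. Leftover plates can extend the screen. She may classify well under 120, and should report any unsettled colonies as unresolved.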